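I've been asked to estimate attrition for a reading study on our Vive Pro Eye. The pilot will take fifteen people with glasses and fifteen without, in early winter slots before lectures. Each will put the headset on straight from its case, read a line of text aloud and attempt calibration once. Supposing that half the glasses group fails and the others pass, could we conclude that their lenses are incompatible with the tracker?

My groups will differ in more than optics, because anything worn under an instrument also changes how it sits. When a trait brings a handling problem along with it, a single attempt can't tell me which of the two caused a failure.

Frames tend to press this headset's lower rubber flaps against its lenses, where they cover the infrared illuminators. Reading the line aloud wouldn't exclude that, since the display can stay visible. A cold headset invites fog as well. So I could conclude only that glasses wearers often fail under this fitting routine. I'd probably overestimate unavoidable attrition, and might write a needless exclusion rule.

I'll change the pilot first. The headset gets warmed in advance, and with no established duration, my test will be that its lenses and the glasses stay clear when worn. I'll fold the flaps down during fitting and confirm that they stay down. A failure counts only after removal, inspection and refitting. I expect most wearers to calibrate then, although I can't say what share of failures this prevents, and reflections may still defeat a few. I'll also measure gaze error in those who pass, because glasses reduce accuracy and precision even with a careful fit.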